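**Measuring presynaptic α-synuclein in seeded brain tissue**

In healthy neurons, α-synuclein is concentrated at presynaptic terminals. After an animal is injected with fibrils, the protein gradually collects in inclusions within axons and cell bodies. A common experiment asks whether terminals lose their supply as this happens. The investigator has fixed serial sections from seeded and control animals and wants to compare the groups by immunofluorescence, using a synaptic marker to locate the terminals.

The essential precaution is to measure the protein at two well-separated epitopes. Fluorescence falls when a protein leaves, but it also falls when an antibody can no longer reach its binding site. The widely used Syn1 antibody targets residues 91–99, on the margin of the fibril core. Used alone in aggregating tissue, it may exaggerate depletion.

Begin by pairing Syn1 with an antibody directed outside the core, for example at residues 130–140. Where knockout tissue is available, use it to establish specificity. Prepare three adjacent series from each animal. The first receives Syn1 and the terminal marker, and the second receives the C-terminal antibody and the same marker. Keeping them apart avoids cross-detection when the primaries share a host. The third series confirms pathology with a pSer129 antibody, which might otherwise compete for the C-terminus.

Segment the images on the marker channel only, so that terminals with little α-synuclein are still included. Record terminal density to detect synapse loss, and measure the background-subtracted α-synuclein signal in each terminal. Define positivity from each antibody's own negative control, using the same threshold for seeded and control tissue. After averaging within animals, obtain the positive fraction and the following quantity for each antibody.

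Percent intensity loss = 100 × (1 − seeded mean / control mean)

Two checks precede interpretation. Control tissue should yield similar positive fractions with both antibodies, or their sensitivities may differ. The conclusions should also survive reasonable changes of threshold.

Depletion is supported when both signals decline. Present the two intensity estimates first, because antibodies that roughly agree on dimming can differ severalfold on the drop in positive terminals. Additional loss seen by just one antibody may reflect masking and does not show that terminals are empty.

Masking remains a plausible explanation with little direct support, and no standard correction factor exists. Affinity and thresholds can also produce disagreement, and truncation can remove C-terminal epitopes. Neither stain establishes solubility, which requires biochemical fractionation.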